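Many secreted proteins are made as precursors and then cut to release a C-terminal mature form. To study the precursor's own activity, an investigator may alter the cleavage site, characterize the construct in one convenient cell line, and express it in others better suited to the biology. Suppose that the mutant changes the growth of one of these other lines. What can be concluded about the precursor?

Crediting the precursor straight away could assign it an effect of its products. Processing can depend on the host: human GDF15 R193A shifts secreted protein toward precursor in SW480, HCT116 and LoVo, yet Caco-2 still yields a mature-sized band. For other proteins, check each line. Express C-terminally tagged wild type and mutant, run their media on one reducing blot, and probe for the tag. If both show mature-sized protein, the block is incomplete; first try scanning the whole precursor for candidate backup sites. Reserve "uncleavable" for hosts where mature protein from the mutant is negligible.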